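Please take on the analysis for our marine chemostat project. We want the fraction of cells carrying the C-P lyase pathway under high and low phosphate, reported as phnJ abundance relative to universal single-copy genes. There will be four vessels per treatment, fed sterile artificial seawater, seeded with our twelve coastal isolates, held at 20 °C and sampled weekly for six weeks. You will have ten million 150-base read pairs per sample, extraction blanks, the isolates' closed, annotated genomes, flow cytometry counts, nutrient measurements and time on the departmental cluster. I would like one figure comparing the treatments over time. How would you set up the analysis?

With twelve closed genomes, I can map reads directly to everything that should be in the vessels, so assembly would add nothing. Each sample provides about three gigabases. For genomes of around four megabases, an isolate at 1% gets roughly sevenfold coverage, or a few dozen read pairs on phnJ. That is enough unless carriers become very rare.

Phosphate does more than select among strains, since it also affects gene expression and growth. Induction of the phn operon will not change a DNA count. Replication does enrich genes near the origin, which could bias the ratio, but at a common dilution rate the persisting strains should grow at similar rates in both treatments. I expect the remaining bias to be small. Phosphate limitation could also change chromosome copies per cell, though this cancels unless carriers and non-carriers respond differently. Strictly, the requested ratio measures genome equivalents, a reasonable stand-in for cells here.

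Could phnJ itself mislead me? It might be duplicated or sit in an incomplete operon, but the annotations show that when I define the targets. Reads shared between related isolates still belong to the same gene family, so counting each pair once within its family preserves the ratio. Reagent DNA is unlikely to matter at culture densities, and the blanks already cover it.

I will go ahead as proposed, trimming reads, mapping them to the combined genomes, and dividing total length-normalized phnJ coverage by the median of the equivalent totals for universal single-copy families. I will model treatment, week and their interaction with vessel as a random effect, since there are four independent replicates per treatment. The figure will show the estimated carrier fraction against week, with thin lines for vessels and a heavier mean with a 95% interval for each treatment.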